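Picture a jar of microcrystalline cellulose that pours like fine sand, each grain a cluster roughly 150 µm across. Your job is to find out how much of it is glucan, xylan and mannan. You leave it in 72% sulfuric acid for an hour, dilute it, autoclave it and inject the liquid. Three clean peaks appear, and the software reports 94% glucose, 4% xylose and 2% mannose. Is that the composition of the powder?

A chromatogram describes only what dissolved. Those percentages would add to a hundred even if much of your sample were still in the tube. With coarse clusters, some may well be, probably because acid enters tightly packed cellulose slowly. You lose mainly glucose, so the other sugars look too abundant. Nor will crystallinity warn you, since powders that match on that measure can dissolve very differently.

So spin the tube and look for a pellet. Then correct each sugar's mass for the recovery of its standard, multiply by 0.90 for a hexose or 0.88 for a pentose, and compare the sum with the dry mass you weighed.

For a grade like ours, ball-mill it, dry it, and give it four hours in the strong acid at room temperature before diluting. Won't that destroy the minor sugars? At room temperature they should hold roughly steady. The evidence is narrow, though, so keep a one-hour set alongside. You want glucose to climb without xylose dropping. If several percent remains missing, check lignin and extractives, and say so in your report.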